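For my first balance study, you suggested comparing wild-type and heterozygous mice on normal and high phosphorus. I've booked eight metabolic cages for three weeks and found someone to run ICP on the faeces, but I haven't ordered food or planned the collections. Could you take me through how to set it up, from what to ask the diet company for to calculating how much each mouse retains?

I'd run three weekly batches of eight mice, with two from each genotype and diet combination per batch. That gives six per group, enough for fairly large differences. Use adult littermates of one sex.

1. Order the food now, as custom diets can take a month or more. Ask for one purified base at 0.6% and 1.2% phosphorus, with calcium fixed at about 0.6%, identical vitamin D and magnesium, and sodium and potassium matched. Have them blend dibasic and monobasic phosphate so both diets have the same pH in a water slurry, because monobasic salt alone adds acid, which can itself raise urinary phosphate. Get a few kilograms of each, in a form that suits your feeders.

2. Start each batch on its diet in home cages a week before transfer, staggering the starts so exposure is equal.

3. Allow three days to adapt to the metabolic cages, then collect for three or four consecutive days, within your approved limits. Keep the room warm, provide deionised water, and weigh the mice daily, since animals losing weight give misleading balances.

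4. At the same time each day, weigh food offered, left and spilled, and collect all faeces and urine. Rinse the funnel into the urine with deionised water and record the total volume. Keep crumbs out, because they count as both eaten and excreted.

5. Acidify urine with hydrochloric acid to about pH 2 to dissolve precipitates, then freeze it. Pool each mouse's faeces, dry to constant weight, weigh and grind. Send both diets for ICP too, along with the urine if possible, and take plasma at the end. Matching food pH may not equalise the acid load, so check fresh urine pH and final blood bicarbonate.

6. Calculate everything in milligrams of phosphorus per day. Intake is food eaten times its measured phosphorus content, and each output is total amount times concentration. Net absorption is intake minus faecal output, and retention is that minus urinary output. For example, 20 mg eaten, 9 in faeces and 10 in urine leaves 1 mg retained.

7. Test genotype, diet and their interaction, with batch as a block and one value per mouse.

Adults should be near zero balance, so large retention usually means missed spillage or urine. Beforehand, drip a phosphate standard through an empty cage and aim to recover over 90%.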